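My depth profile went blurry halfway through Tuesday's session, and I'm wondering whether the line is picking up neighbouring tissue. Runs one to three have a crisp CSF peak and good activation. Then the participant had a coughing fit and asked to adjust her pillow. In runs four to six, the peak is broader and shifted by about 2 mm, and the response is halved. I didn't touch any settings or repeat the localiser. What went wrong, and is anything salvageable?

She almost certainly moved her head when she adjusted the pillow, so yes, the line probably sampled neighbouring tissue. It stays fixed in the scanner while the cortex moves. The 2 mm shift shows movement along the line, while the broader peak and halved response suggest rotation or sideways movement too. A disturbed shim may have added to it.

Runs one to three should be fine, so analyse them alone. For the rest, plot the raw profile against time, align it to the early average using the CSF peak, and compare shapes. If the peak sharpens once individual time points are aligned, continued fidgeting caused the blur, and you may recover stretches where both the profile and white matter boundary match. If it stays broad, as I expect, exclude those runs from the laminar analysis. Shifting cannot bring back cortex that has left the line, and motion estimates from the line cannot tell you where it went sideways.

Next time, settle the pillow before planning, pad the head firmly and put tape across the forehead for tactile feedback. Between runs, acquire a quick image of the slice with phase encoding on and compare it with the first. After any coughing fit, repositioning or shift beyond about half a millimetre, repeat the localiser, replan and reshim. If three runs are too few, rebook her.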